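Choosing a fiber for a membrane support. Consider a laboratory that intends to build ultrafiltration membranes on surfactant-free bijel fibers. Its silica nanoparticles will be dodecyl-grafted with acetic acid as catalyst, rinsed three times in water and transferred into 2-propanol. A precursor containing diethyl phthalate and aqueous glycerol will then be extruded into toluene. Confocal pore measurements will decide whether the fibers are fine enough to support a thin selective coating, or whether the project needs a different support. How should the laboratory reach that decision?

A support should be judged from properly prepared particles, and the planned route omits a decisive step. After three rinses, the dispersion is still near pH 3. At 13% grafting it yields pores as large as about 10 µm, whereas the same silica brought to pH 8 yields pores below 1 µm. The refinement likely arises from additional negative charge that the particles retain in the alcohol. Following the original plan could lead the laboratory to reject a useful material.

Begin by calculating the moles of silane as target fraction × silica mass × specific area × silanol density / Avogadro's number. For 20–30 nm silica with 140 m²/g and 4 silanols/nm², a 13% target takes 0.12 mmol/g. Graft in ethanol, water and acetic acid at 70 °C, and rinse three times with water.

Next, bring the aqueous dispersion to pH 8 with 0.1 M NaOH. Stay well clear of pH 10, above which silica dissolves. The target belongs to the grafting level: 17% pairs with pH 7, but 13% at pH 7 retains central pores several micrometers wide. Contact angles on dried films change too little with pH to guide this step.

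Centrifuge and redisperse twice in 2-propanol, ending at 30–40 wt% solids. Prepare a precursor with 16 wt% particles in liquids near 43.4% 2-propanol, 20.8% diethyl phthalate and 35.9% aqueous glycerol (30 wt%) by volume, and extrude it into toluene.

For imaging samples only, exchange the toluene for hexane containing 5 vol% pentanol and saturated with cetyltrimethylammonium bromide and Nile Red. Plain hexane can break the fibers apart. Measure across the whole radius, since a fine rim can conceal a coarse core, and record the aligned water cavities that persist in both recommended preparations.

The laboratory should accept or reject the support on fibers made at 13% grafting and pH 8.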